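Drive a step beyond its optimum and you get less of what you wanted. Take subtractive hybridization, which finds sequences enriched in one sample by letting DNA strands pair in two rounds. A longer first round improves the enrichment, but uses up the single strands needed in the second, and you may get no library at all. The harder setting has removed something that the product depends on.

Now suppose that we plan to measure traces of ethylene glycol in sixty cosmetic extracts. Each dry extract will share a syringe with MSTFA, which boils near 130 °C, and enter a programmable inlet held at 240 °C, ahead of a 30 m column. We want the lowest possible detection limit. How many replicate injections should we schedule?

Before counting replicates, notice that we are forcing a reaction while assuming that its ingredients stay available. If forcing removes one, yield falls, and repetition merely measures the poor yield more precisely.

Heat is our long first round, and MSTFA our supply of strands. It probably leaves a hot liner before reacting fully, as seems to happen with chloropropanols. For glycol that is only a suspicion, but we could spend days establishing a needlessly poor limit. And whereas the biologist can restart pairing with a crowding polymer, we can't fetch back departed vapour.

So first find a temperature that keeps the reagent in the liner. For chloropropanols that can be about 100 °C, with apparent yields still under half. Not every laboratory finds this, so run four injections each at 70, 100, 150 and 240 °C. Also try 60 °C rising at 2 °C/s to 250 °C, with 120 seconds splitless, which can bring chloropropanols to roughly 50–85%. Choose on raw area and precision, and calculate your replicates from the winner's scatter.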